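A plant microscopist would naturally assume that fixed proteins stay where they are. Yet the detergent that admits antibodies to leaf cells can wash out ARP2/3, a complex that organises the cell's skeleton, probably because ordinary fixation secures it poorly. The skeleton itself may still stain. A routine treatment can thus remove a weakly held component and leave a convincing specimen behind.

**Worked case**

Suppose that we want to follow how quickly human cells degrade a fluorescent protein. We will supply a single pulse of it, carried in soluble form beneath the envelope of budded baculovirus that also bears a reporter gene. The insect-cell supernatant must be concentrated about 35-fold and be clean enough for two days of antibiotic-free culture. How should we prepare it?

The habitual answer is to filter the finished stock. But that puts our unanchored protein in the position of ARP2/3, exposed to a treatment aimed at something else, while the reporter gene, like the stained skeleton, suggests that all is well. A feeble pulse would soon sink below detection and might be mistaken for rapid degradation.

Filtration of concentrated baculovirus can indeed remove much of its ability to deliver protein, with only a marginal fall in titre. Shearing of the envelope is the probable reason. The microscopist adds a crosslinker, but our remedy is to move the step.

Clarify at 4,000 × g for 10 minutes and filter the dilute supernatant through 0.45 µm PVDF. Pellet in sterile tubes at 80,000 × g for 90 minutes, resuspend gently in cold sterile PBS, and aliquot aseptically with no further filtration. Culture a sample, since sterility is not guaranteed, and confirm protein delivery to cells before starting the time course.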